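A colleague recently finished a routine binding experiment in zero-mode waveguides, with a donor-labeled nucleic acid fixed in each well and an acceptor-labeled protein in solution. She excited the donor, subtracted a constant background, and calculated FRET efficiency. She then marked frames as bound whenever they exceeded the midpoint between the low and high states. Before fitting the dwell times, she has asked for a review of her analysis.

Acceptor light in these wells comes from both bound protein and protein stuck to the surface, even during donor-only excitation. Both raise efficiency, so her cutoff can create events and fuse real ones. Only binding lowers the donor.

She should reclassify frames using A × (D − D0)², the acceptor intensity times the donor's squared departure from that molecule's median unbound level. With donor blinks and bleaching excluded, each trace needs its own threshold separating near-zero scores from clear binding. Since this score is only lightly tested, she should inspect her waviest traces to confirm that acceptor-only rises remain unbound.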